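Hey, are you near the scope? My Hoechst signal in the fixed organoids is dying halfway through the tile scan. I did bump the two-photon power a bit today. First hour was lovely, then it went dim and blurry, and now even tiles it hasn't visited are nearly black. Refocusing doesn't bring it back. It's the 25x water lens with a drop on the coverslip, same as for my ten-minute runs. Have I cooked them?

I can't see the scope, but you probably haven't cooked them. Most likely the water drop has evaporated. An hour is long enough, and bleaching wouldn't explain the blur or dim unvisited tiles.

1. Pause the scan, close the shutter and save your tiles and positions.
2. Back the objective off, add plenty of distilled water and bring it back, checking for bubbles.
3. Image an unvisited tile at your usual power. Don't turn it up, as the focus will be tight again. If it's bright, you've found the problem.
4. If it's still dim, check whether the sample itself has dried under the coverslip, and top up and seal it if so.
5. If both are wet, try a known good slide. If that's dim too, ask whoever runs the scope to check laser power, mode locking and the detector.

Once the signal is back, look at an early tile. Real damage would be confined to scanned areas, as bleached patches, holes or bright burn spots. Restart from a little before the fading began, keeping that run's power if you need intensities to match.

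For long runs, use an immersion oil made to match water (index about 1.33) if the lens allows it, or clear ultrasound gel. Otherwise, use a water dispenser or top up every 20 to 30 minutes.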